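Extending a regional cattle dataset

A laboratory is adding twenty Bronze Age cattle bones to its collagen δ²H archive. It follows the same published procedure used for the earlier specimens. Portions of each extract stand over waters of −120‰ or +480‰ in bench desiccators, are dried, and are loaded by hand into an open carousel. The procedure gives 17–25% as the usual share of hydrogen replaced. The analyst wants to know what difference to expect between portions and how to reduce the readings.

An expected exchangeable fraction should come from measurements made by a matching technique. The traditional 17–25% derives mostly from offline work. It becomes a poor guide when collagen is equilibrated at 60°C for two hours in an evacuated autosampler and analysed without meeting air, because only about 6% then exchanges.

Here, equilibration takes place on the bench and the capsules are loaded in the open. This is an offline procedure, and the quoted range belongs to it. The analyst can therefore proceed as usual.

1. Predict the separation. The waters differ by 600‰, so a fraction of 17–25% implies roughly 100–150‰ between portions.
2. Weigh two matching aliquots of each extract into silver capsules. Include open keratin standards, sealed reference waters and a material without exchangeable hydrogen, such as caffeine.
3. Equilibrate, dry, load and analyse according to the established procedure, keeping the timing the same for samples and open standards.
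4. Find each fraction from f = (δheavy aliquot − δlight aliquot) / (600α). Here α is the fractionation factor between exchangeable hydrogen and water. State it, and use the value adopted for the archive.
5. For either aliquot, obtain δexchangeable = α(δwater + 1000) − 1000. Convert its measured δtotal using δnon-exchangeable = (δtotal − f × δexchangeable) / (1 − f).
6. Accept the run if the standards meet their usual limits. Before merging the results, confirm whether the archived fractions were measured or assumed.

A fraction near 20% is unremarkable in this setting, and substituting 6% would introduce an error. Offline fractions may include some re-adsorbed moisture, although that explanation remains unconfirmed.

Collagen has no agreed fraction, and findings differ among laboratories. The analyst should check the expectation by rerunning a few archived extracts alongside the new cattle.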